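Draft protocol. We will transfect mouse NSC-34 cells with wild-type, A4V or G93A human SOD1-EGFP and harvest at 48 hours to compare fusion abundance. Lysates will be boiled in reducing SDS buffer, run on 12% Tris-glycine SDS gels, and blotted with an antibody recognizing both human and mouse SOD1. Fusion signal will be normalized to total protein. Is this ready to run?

Comments. One detection reagent will see both an introduced protein and its resident relative. That inflates a measurement whenever the two finish in the same place. It is a real difficulty on 7.5% native activity gels, where charge and shape also govern movement, and SOD1-EGFP ends up so close to mouse SOD1 that tdTomato is used instead.

These samples, however, are reduced and boiled in SDS, so they separate essentially by chain length. The fusion is roughly 43 kDa and the mouse subunit roughly 16 kDa, which puts them far apart on a 12% gel. The EGFP constructs suit the job, and the draft can go ahead.

1. Harvest, boil and load as written.
2. Transfer, record total protein and probe for SOD1.
3. Quantify the fusion band, normalize it, and compare each variant with wild type.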